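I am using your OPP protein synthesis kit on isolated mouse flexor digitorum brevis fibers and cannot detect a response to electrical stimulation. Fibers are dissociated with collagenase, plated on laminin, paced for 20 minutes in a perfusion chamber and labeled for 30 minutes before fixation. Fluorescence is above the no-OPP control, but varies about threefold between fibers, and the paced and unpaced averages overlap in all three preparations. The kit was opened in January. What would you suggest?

The likeliest problem is that you are labeling too soon. Protein synthesis tends to fall during contraction and rise during recovery, so your window may average out the two. Try adding OPP one and three hours after pacing, with time-matched unpaced controls.

If that doesn't reveal a response, check these in order:

- The medium may be limiting. If you perfuse with Tyrode's or Krebs, use an amino acid-containing medium such as DMEM throughout, at 37 °C with appropriate pH buffering.
- Fiber variation may hide a modest effect. Exclude damaged fibers, measure background-subtracted mean intensity at a fixed confocal depth, and score 30 or more fibers per condition blind. Treat each mouse as one replicate.
- The stimulus may be too weak. Confirm that fibers contract throughout, and try brief 50 to 100 Hz trains if you currently use twitches.

To separate assay problems from pacing problems, include wells pretreated for 30 minutes with 100 nM insulin (serum-free) or 100 µg/mL cycloheximide. Cycloheximide should remove most of the signal, and insulin should raise it modestly. If both work, concentrate on timing and stimulus.

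Your signal suggests the kit is still active, but replace the reducing additive if it has turned brown. If pacing still does nothing, try puromycin blotting in intact muscle contracting under tension, since dissociated fibers bear little load.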